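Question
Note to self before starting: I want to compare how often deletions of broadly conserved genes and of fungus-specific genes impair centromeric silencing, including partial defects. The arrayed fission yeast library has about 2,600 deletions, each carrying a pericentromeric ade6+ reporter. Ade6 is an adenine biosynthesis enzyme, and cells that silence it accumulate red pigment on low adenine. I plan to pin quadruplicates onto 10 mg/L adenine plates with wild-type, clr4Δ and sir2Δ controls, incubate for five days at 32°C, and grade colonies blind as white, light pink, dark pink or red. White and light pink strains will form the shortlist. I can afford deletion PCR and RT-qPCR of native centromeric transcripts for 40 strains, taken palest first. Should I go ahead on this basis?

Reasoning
Your comparison depends on paleness meaning the same thing in both gene classes, so consider how a colony could be pale with its centromeres still silent. Red pigment requires the purine pathway to supply the intermediate upstream of Ade6, followed by oxidation and accumulation in the vacuole. From general yeast biology, defects in early purine synthesis, respiration, glutathione metabolism or vacuolar function can all reduce the colour. Those functions are largely encoded by broadly conserved genes, so the error would probably fall unevenly across the very classes you are comparing.

Would your existing checks deal with it? Blind grading removes observer bias, and quadruplicates catch pinning errors, but a pigment mutant will be reproducibly pale to any observer. The clr4Δ and sir2Δ controls show that silencing defects are detectable without showing that pale strains have them. Wrong deletions are a lesser concern, since PCR will expose them among your hits.

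RT-qPCR would reject the impostors, which would suffice if there were only a handful. Among 2,600 deletions, however, there could easily be dozens. Taking the palest first would then spend your 40 places on pigment mutants and the strongest silencing mutants, leaving the partial defects untested. I am fairly confident of this bias, though unsure of its size.

Growth offers a cheap distinction. A strain that really expresses ade6+ should grow better than wild type without adenine, whereas a pigment mutant should not, and an upstream purine mutant should fail altogether. Because this is graded, it can also recover dark pink strains with modest defects.

Go ahead, but change how you choose the shortlist. Pin the whole library in parallel onto adenine-free and adenine-rich plates, and use the growth ratio, measured before colonies saturate, to call candidates alongside colour. Then draw your 40 at random within groups defined by gene class and by strong or partial phenotype. Scale each group by its confirmation rate to estimate the two frequencies, accepting that a sample this small will resolve only a large difference.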